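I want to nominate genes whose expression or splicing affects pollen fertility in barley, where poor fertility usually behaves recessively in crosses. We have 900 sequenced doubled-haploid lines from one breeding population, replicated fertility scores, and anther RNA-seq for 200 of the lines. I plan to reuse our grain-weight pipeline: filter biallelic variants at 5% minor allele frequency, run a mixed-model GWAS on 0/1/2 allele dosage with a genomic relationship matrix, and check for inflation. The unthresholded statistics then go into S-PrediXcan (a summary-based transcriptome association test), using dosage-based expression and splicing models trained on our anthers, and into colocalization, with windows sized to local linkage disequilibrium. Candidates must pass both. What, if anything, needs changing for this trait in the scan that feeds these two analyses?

The apparent mismatch is between a recessive trait and an additive scan. In an outbred population, dosage coding can lose power because heterozygotes resemble one homozygote. Doubled haploids, however, have essentially only dosages 0 and 2. Additive and recessive codings then differ by a scale factor and give the same test statistic. Recessive alleles are fully exposed, and dosage coding keeps the effects on the scale used by the expression and splicing models.

Producing doubled haploids can also select among gametes, and severe sterility alleles may have been lost while the lines were propagated. That limits which genes can be discovered, but no change to the scan would restore them. The frequency filter might seem to compound this, yet 5% here means 45 homozygous lines, against roughly two under random mating. The same frequency gives only about ten lines in the RNA-seq subset, so rarer variants would offer little support for prediction or colocalization.

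The relationship matrix controls relatedness, but it also absorbs some signal from the region being tested, particularly with long haplotypes. This is a conservative cost that applies equally to grain weight, and recessiveness does not worsen it. Long haplotypes can also make neighbouring genes indistinguishable. Passing unthresholded statistics and sizing windows to local linkage disequilibrium preserve the available information, and the sequenced lines supply their own matched reference. Some linked genes may pass together, which is acceptable when the aim is nomination.

Finally, anthers are both the source of RNA and the affected tissue, so poor fertility could itself alter their expression profiles. The test uses expression predicted from local genotype, however, so downstream changes elsewhere in the genome should not by themselves produce a colocalizing fertility signal. Responsive genes beside a true fertility locus could still pass, which is the same limit on resolution already accepted for a candidate list.

Nothing in the scan needs changing for this trait. The additive mixed-model GWAS should be run as planned and its statistics passed to both analyses.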